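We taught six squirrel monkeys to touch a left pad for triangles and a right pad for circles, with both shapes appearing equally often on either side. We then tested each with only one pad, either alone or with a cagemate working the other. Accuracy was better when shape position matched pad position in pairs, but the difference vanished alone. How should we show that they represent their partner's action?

First check whether that solo zero is forced. A monkey that always touches its remaining pad scores 50% at both compatibility levels. For each animal and condition, tabulate touch rates for its own shape (H) and the other (F); accuracy is (H + 1 − F)/2. If both approach one, the control is uninformative. Train go/no-go with central shapes, rewarding correct touching and withholding, then repeat every condition, confirming that H clearly exceeds F. The effect may now appear without a partner. Evidence for that is thin and mixed, so let your retest decide.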